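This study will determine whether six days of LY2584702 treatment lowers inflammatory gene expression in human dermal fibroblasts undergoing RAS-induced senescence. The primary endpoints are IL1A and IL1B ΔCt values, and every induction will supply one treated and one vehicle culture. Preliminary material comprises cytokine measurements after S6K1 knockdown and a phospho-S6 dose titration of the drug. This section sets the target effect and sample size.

We will power for an assumed 20% reduction (δ = 0.32 cycles), recognizing that none may be detected. The knockdown effect would be too optimistic, and phospho-S6 cannot justify adopting it: single-kinase depletion lowers cytokines while largely sparing that marker, and the drug suppresses the marker while largely sparing these transcripts. Because that evidence covers one compound and model, a pilot will check the response and estimate s, the standard deviation of paired differences. We will then run 9.5(s/δ)² + 3 inductions, giving approximately 80% power at two-sided α = 0.025 per gene.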